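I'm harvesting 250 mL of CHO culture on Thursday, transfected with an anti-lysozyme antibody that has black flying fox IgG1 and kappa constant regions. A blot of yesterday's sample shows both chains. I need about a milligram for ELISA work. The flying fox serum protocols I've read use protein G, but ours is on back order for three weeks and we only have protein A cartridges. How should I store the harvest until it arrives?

You can purify it on Thursday using protein A. Those protocols describe serum, possibly a mixture of subclasses, whereas your antibody's own subclass and Fc contact residues determine what it binds. Recombinant black flying fox IgG1 comes off either resin functional, although equal yields are unproven. Load clarified supernatant below capacity, wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS. Compare heavy chain in the load, flow-through and eluate, and wait for protein G only if substantial intact antibody escapes.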